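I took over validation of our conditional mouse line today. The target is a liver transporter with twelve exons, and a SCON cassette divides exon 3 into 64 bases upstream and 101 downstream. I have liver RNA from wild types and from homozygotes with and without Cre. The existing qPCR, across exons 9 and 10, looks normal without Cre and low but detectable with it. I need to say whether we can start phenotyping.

Our only amplicon lies six exons beyond the insertion, so it cannot tell me whether exon 3 is whole. The cassette's strong donor survives Cre and can join exon 4 directly, discarding those 101 bases, which I will call B. If this locus is affected, some transcripts will lack B before Cre and essentially all will afterwards. Other labs' experience is mixed, and nobody knows how common this is, so I have to measure it.

My priority is qPCR across the junction of B and exon 4, alongside the old assay. For each, I will subtract the reference gene's Ct, subtract the mean wild-type ΔCt, and calculate 100 × 2^(−ΔΔCt). A lower percentage at the B junction would support skipping.

The design needs checking too. Since 101 is not divisible by three, skipping shifts the frame, but I must confirm an early stop. An in-frame loss could have left working protein and called for another site.

To see the isoforms, I will run RT-PCR on all three groups from exon 2 to exons 4, 5 and 6, since one pair might miss something. Skipping subtracts 101 bases, while retention adds 189 before Cre or 55 afterwards. Finding the remnant would not exclude skipping, and a primer inside B would miss it. I will sequence faint bands as well, treating those shared with wild type as probably native.

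Rare retention needs a cassette primer, a synthetic positive template and controls without reverse transcriptase. A product linking the cassette only to B could just be excised RNA.

If the B junction is reduced before Cre, the allele may be partly impaired, so I will plan for both wild-type and Cre-negative controls. After Cre, the leftover distant signal is compatible with a null provided B is gone and the frame shifts. I will also blot for protein.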